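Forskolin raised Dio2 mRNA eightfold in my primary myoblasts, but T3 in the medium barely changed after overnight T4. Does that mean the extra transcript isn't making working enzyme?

No, you could have plenty of working enzyme, because medium T3 reflects only what is made, escapes degradation and leaves the cells. I'd consider these explanations, in order:

1. The signal is too small to see. Myoblast D2 activity is low, and serum adds background T3 while binding your T4. Use a small volume of serum-free medium with 0.1% BSA, measure cell extracts too, and subtract a cell-free T4 control.

2. The enzyme didn't last overnight. The cAMP response can be transient, and T4 accelerates D2 degradation. Induce for about six hours, keep forskolin present, add 1 to 10 nM T4 with tracer, and sample at 4, 8 and 24 hours.

3. D3 is removing the product. Proliferating myoblasts express it, so check Dio3 and whether added T3 disappears. If so, try differentiating cells, where D3 falls.

4. Selenium is limiting translation. Add 100 nM sodium selenite for a day or two beforehand.

The quickest discriminator is an iodide release assay on sonicates from vehicle and forskolin cultures. Use 1 nM freshly purified ¹²⁵I-T4, 20 mM DTT and 1 mM PTU for two to four hours at 37°C, with 100 nM unlabeled T4 blanks and pituitary as a positive control. Increased activity means the transcript is making enzyme. If activity is measurable but flat despite selenium, look at translation or turnover.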